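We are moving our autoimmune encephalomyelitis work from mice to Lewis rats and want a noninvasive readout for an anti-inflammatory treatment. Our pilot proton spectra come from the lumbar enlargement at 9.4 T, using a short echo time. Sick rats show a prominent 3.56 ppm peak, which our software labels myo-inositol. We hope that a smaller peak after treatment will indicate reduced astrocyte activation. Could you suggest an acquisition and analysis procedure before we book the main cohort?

Your most important move is to put glycine in the fit from the beginning. It appears to dominate this peak in mouse lumbar grey matter, making it the likelier source of a rise during disease. Rat cord also uses glycine heavily as a neurotransmitter, but the spectral evidence comes from one mouse model at one stage, so verify it in your animals.

The software label settles nothing, because a basis without glycine can pass its signal to myo-inositol. Integration also fails, since the two lie about 15 Hz apart and cord lines are usually wider than that.

1. Position every voxel in the same grey matter region, as tissue mix changes glycine content. Set the echo time near 14 ms and discard scans with water lines broader than about 28 Hz.
2. Simulate a basis for your sequence that includes glycine and myo-inositol. Fit through 4.2 ppm to take in the latter's 4.06 ppm resonance.
3. Repeat the fit without glycine and compare residuals between 3.45 and 3.65 ppm. Do the same with hippocampal spectra. A clear benefit from glycine in cord alone supports the assignment.
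4. Keep estimates with Cramér-Rao bounds up to about 15%, stating how many rats qualify per group. If few give usable myo-inositol values, its response is undetermined.
5. Scan phantoms of each compound and several rats at an echo time around 30 ms. Coupling suppresses myo-inositol there, whereas glycine should remain visible, though weaker.
6. Check that neither disease nor treatment shifts creatine relative to water before you use it as a denominator.

Assign a treatment effect to myo-inositol only if its other resonances move with the peak. If glycine falls, report a change in amino acid metabolism. To show that the drug reduces gliosis, stain the cords for astrocytes and microglia. Include adjuvant-only rats if possible, since the adjuvant's own contribution is unsettled.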